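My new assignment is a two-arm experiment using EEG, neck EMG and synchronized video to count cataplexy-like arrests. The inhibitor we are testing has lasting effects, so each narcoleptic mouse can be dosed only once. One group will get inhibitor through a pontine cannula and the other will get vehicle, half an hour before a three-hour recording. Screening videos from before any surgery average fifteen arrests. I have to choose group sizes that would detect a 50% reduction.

Separate groups and electrical recording don't change what happens to my control arm. Those mice still undergo pontine cannulation and a last-minute infusion, which together can suppress roughly nineteen arrests in twenty. Better detection cannot recover episodes that never occur. I should therefore pencil in 0.75 per mouse, with 0.3 and 1.5 as low and high cases.

With Poisson counts, each arm needs 7.85 × [1/m + 1/(Rm)] / (ln R)² animals for 80% power at two-sided 5%, where m is the control mean and R is 0.5. Using fifteen would suggest four per arm. Using 0.75 gives 66, and my other cases give 164 and 33. Differences between mice will push these higher.

I can't commit that many animals on a thinly supported estimate. I'll compare preoperative, recovered and post-vehicle recordings in a pilot, scoring video consistently throughout, and explore whether habituation or remote delivery preserves more arrests. Then I'll simulate negative binomial counts. If controls stay near zero, this setup is practical only for finding large increases.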